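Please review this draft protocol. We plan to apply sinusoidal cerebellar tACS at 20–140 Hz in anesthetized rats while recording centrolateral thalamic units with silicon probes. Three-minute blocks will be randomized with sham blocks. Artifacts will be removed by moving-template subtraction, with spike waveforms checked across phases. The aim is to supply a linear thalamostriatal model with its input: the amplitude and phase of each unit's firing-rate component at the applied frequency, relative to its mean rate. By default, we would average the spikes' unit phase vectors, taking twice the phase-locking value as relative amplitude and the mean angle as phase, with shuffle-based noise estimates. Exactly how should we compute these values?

The required quantity is a Fourier coefficient, so the first step is to check that the default estimates it. Write the rate as r(θ) = r₀[1 + m cos(θ − φ)] plus higher harmonics, where θ is stimulus phase. Over whole cycles, the expected spike phase vector is (m/2)exp(iφ). Twice its length is therefore m, and its angle is φ.

This requires equal time at every phase, which a fixed-frequency sinusoid provides. It does not require sinusoidal firing, because higher harmonics are orthogonal to the fundamental. Sharp locking can give m above one, up to two, and that remains the correct coefficient. Spike detection must also be independent of phase. Residual artifact could violate this, as could a template that absorbs tightly locked spikes, but the planned waveform checks address both.

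Thalamic neurons under anesthesia often fire in bursts, so their spikes are not independent. This leaves the coefficient valid, and every spike in a burst belongs in a firing-rate input. It does affect the noise estimate. Shuffling individual spikes destroys bursts and usually understates the noise, while shifting the whole train merely rotates the mean vector without changing its length. Surrogates should instead apply independent random phase rotations to segments several seconds long, preserving bursts and slow fluctuations.

Finally, vector length is biased upward when spikes are few. At an illustrative 2 Hz, one block gives 360 spikes and a chance amplitude near 0.09, or more with bursting. The complex coefficient has no such bias, so any averaging should precede taking its magnitude.

The default is thus the right estimator, with little risk of distorting the model input. For each unit and frequency, pool all N spikes from whole cycles of steady stimulation, assign phases θₖ from the recorded current with zero at its positive peak, and compute c = (2/N)Σexp(iθₖ). Supply |c| as relative amplitude and arg(c) as phase lag, with noise estimated from the segment rotations.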